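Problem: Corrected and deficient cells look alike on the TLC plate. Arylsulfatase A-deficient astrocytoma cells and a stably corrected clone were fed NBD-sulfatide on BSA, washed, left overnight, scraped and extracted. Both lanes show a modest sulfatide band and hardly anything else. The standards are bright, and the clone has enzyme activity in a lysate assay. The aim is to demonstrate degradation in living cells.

Likely causes: BSA brings in little sulfatide, and most of the labeled product was discarded with the overnight medium. A longer scan corrects neither loss.

Remedy: Change both the carrier and the sample.

1. Redissolve 5 nmol of dried NBD-sulfatide in 1.5 µL methanol for every 35 mm dish, and blend it with 1.5 µL FuGENE HD. This positively charged DNA carrier also suits negatively charged sulfatide, and uptake should rise around three- to fourfold. Other transfection reagents may load less or harm the cells.
2. Apply it to subconfluent cells for 6 hours at 37 °C, avoiding phenol red.
3. Wash, add fresh medium, and collect that medium 18 hours later.
4. Load it onto conditioned C18, wash with 4 mM hydrochloric acid, and elute with chloroform/methanol (1:1).
5. Dry, redissolve, and develop beside standards in chloroform/methanol/acetic acid (190:9:1). Scan near 473 nm excitation and 537 nm emission.

Check: The corrected clone should release products, and the deficient parent almost none. If loading stays low, vary serum content, complexing time and reagent ratio, whose best values are unsettled.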